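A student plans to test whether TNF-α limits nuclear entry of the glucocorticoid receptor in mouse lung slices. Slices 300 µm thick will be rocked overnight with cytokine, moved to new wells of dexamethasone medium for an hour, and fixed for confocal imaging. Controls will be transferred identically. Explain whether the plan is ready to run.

Model answer. The design separates exposure from testing, and so assumes that the effect persists in between. Even effects that develop over hours can depend on the stimulus remaining.

Moving the slices leaves most of the TNF-α behind. Any inhibition that requires it would be underestimated, and perhaps declared absent.

There is reason to suspect this. In a lung epithelial line, overnight IL-1β lowers nuclear receptor by about 30% only when it also stays through the steroid challenge, while either exposure alone does little. The cause is unknown, so neither the requirement nor the size can be assumed for TNF-α in tissue. The student should first add challenge wells containing TNF-α at the overnight concentration, and transfer pretreated and untreated slices into both kinds of well. Inhibition confined to continuous exposure would show that the original plan hides the effect.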